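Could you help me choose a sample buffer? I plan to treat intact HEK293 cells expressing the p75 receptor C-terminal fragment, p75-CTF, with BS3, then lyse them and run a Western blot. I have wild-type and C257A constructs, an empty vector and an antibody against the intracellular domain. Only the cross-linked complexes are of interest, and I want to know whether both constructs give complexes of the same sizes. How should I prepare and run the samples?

Without a cross-linker, the p75-CTF dimer band depends on a disulfide at Cys257, so reductant matters whenever that bond has to survive. In such experiments, lysates prepared without reductant can smear and show little monomer, and 1% β-mercaptoethanol appears to clear the lane while keeping dimer.

Your complexes, however, will be held together by BS3. It forms amide bonds, which β-mercaptoethanol does not cleave, so standard reducing buffer is right for you.

1. Set up wild-type, C257A and empty-vector cells, each with a BS3 dish and a mock-treated dish. The mock dishes will show which bands require cross-linking, and the empty vector will show antibody background and any endogenous signal.
2. Wash the cells in an amine-free buffer such as PBS, because free amines compete for the reagent. Apply freshly dissolved BS3 according to your usual protocol.
3. Quench with Tris or glycine and wash before lysis, so that cross-linking does not continue in the extract.
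4. Lyse all the dishes the same way, with protease inhibitors, and match the samples for total protein.
5. Add standard SDS sample buffer with 5% β-mercaptoethanol, and heat the tubes together.
6. Run each treated sample alongside its mock control, with markers covering the larger complexes. Transfer and probe with your intracellular-domain antibody.
7. Identify the bands above the monomer that depend on both BS3 and the construct, then compare their positions between wild type and C257A.

Reduction will separate molecules joined only by a disulfide, which suits your question, since you want to see what BS3 captured. There is no need to lower the reductant or to check it against a reductant-free aliquot. Go ahead with your ordinary reducing gel.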